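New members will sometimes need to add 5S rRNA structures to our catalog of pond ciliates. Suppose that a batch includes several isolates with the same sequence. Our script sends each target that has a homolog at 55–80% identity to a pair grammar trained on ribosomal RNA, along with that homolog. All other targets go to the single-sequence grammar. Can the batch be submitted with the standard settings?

Repeated sequences arise because closely related isolates often share their 5S rRNA. They lead to overcalled base pairs when the pair grammar folds one against an identical copy, which our routing never allows.

1. Leave the repeated isolates in the batch, since the identity rule prevents them from partnering each other.
2. Accept the selected homologs, since moderate divergence improves both the recovery and the reliability of pairs.
3. Let the remaining targets fold alone, since that involves no self-alignment.
4. Submit the batch with the standard settings and catalog the results.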